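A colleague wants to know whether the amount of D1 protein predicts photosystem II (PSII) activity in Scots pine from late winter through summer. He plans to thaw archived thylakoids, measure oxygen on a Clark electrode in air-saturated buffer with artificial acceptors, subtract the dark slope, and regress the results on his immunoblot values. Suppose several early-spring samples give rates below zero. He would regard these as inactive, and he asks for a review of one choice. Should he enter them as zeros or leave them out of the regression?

The usual approach treats the dark-corrected slope as PSII activity, but that slope is production minus any consumption in the light. Freeze-thawed pine thylakoids can consume oxygen under illumination even with acceptors present, and a dark slope contains none of that uptake. A negative value therefore does not show that PSII is inactive.

Both of his options would mislead. Entering zeros could suggest that spring needles hold D1 that does nothing. Dropping the points would remove the season of greatest interest and keep summer values that can also be depressed. Since the uptake is stronger in early spring, it could create or distort a relationship with any protein that varies seasonally.

He needs new measurements from the whole archive, all starting without oxygen.

1. Put 500 µL of thylakoid storage buffer in the chamber at 10–12 °C, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide.
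2. Pass nitrogen through it until the electrode reads zero.
3. Add thylakoids equivalent to 50 µg of chlorophyll. This lets oxygen back in, and a practical fix is to continue bubbling for 8–10 seconds, until the reading is zero again.
4. Turn off the gas, close the chamber and illuminate at 800 µmol photons m⁻² s⁻¹ for 60 seconds.
5. Record the net yield. It should not be called gross production, because the oxygen formed could feed uptake again.

If the regression needs rates, he should look for curvature and first try a drift-corrected slope from the early straight portion. In Scots pine, purging restores slow net evolution in early-spring samples and leaves a late plateau in summer ones, so averaging over the whole minute would understate the initial summer rate.

My recommendation is to take neither option. He should set the air values aside, purge every sample in the same way, and regress the new net values on D1.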